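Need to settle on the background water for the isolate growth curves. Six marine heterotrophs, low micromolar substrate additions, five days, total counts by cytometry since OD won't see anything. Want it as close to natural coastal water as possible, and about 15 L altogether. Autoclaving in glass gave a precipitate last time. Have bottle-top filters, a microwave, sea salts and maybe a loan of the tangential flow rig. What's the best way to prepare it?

I'd use natural coastal water, filtered and then microwaved, which usually avoids precipitation.

1. Collect 20 L in one batch, prefilter and filter at 0.2 µm. If possible, first age it dark for several weeks so that native carbon doesn't swamp your additions.
2. Microwave 1 L portions in loosely capped, acid-washed polycarbonate just to boiling, in several bursts. Don't skip this, since roughly a tenth of coastal bacteria can pass 0.2 µm, then grow and be counted as your isolate.
3. Cool overnight, check that pH is near 8.1, and refilter at 0.1 µm to lower cytometer background.
4. Add sterile ammonium and phosphate (about 10 and 1 µM), and run uninoculated and no-substrate controls. Trial one uninoculated bottle with substrate for five days first.

Borrow the tangential flow rig (30-100 kDa) if you need viruses removed without heating. Use sea salts only if background growth stays too high.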